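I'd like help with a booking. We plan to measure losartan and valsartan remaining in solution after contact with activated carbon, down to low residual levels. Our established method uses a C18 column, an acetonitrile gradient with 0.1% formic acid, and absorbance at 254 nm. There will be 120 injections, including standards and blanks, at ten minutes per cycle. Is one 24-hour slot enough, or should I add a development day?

An extra day pays off when an inherited ingredient might be limiting sensitivity for your particular analytes, something its good record with other compounds can't exclude. Sartans in formic acid bring that to mind. In Jet Stream electrospray, most yield around ten times the [M+H]+ signal when 1 mM ammonium fluoride is used instead, against differences of 20–40% for phenoxy and perfluorinated acids in negative mode.

Although unexplained, that gain is in the ion signal of a mass spectrometer. Your detector measures light absorbed by molecules in solution, so there is no spray whose yield could improve.

Keep the established mobile phase and book the single slot. The injections will take twenty hours, leaving four for equilibration and the final wash.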